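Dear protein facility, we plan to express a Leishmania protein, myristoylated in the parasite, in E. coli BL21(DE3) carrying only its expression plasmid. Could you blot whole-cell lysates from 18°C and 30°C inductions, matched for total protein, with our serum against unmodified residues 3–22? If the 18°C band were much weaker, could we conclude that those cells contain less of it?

Yes, after considering one thing: your serum reads a single short region of a protein that can exist in two forms. Such probes can mistake altered material for missing material, much as primers miss a gene-trap transcript when unexpected splicing removes their binding site. An N-terminal peptide serum can likewise overlook myristoylated protein, so in parasite lysates a faint band would be ambiguous.

For that to happen, though, some molecules must actually carry the fatty acid. E. coli has no N-myristoyltransferase, and you aren't supplying one. Your protein will be unmyristoylated at both temperatures, so a weaker band would mean less protein.

Send us the lysates in SDS sample buffer. We'll run them side by side, probe with your serum, and compare the bands at an unsaturated exposure as usual.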